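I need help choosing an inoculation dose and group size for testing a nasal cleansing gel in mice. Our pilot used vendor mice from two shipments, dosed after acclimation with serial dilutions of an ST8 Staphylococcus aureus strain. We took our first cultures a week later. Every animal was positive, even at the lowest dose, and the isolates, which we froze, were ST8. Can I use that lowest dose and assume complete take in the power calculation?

Your first cultures came after dosing, so positivity at every dilution could reflect bacteria the mice brought with them. Vendor mice can carry ST8 residents that may exclude an inoculum. Your true take could be anywhere from zero to complete. The evidence for this comes from one facility and gives no frequency, so check your isolates.

Sequence spa from them and from the stock. Mismatches indicate another strain. Without baselines, confirm matches by whole-genome comparison or a validated strain marker. Use 14 random colonies per mouse if you saved enough, giving about 95% detection of a 20% minority.

Then recalculate take, p, at each dose from confirmed animals only. If the power calculation requires N colonized mice per group, inoculate about N/p, plus a margin.

If mismatches cluster by cage or shipment, repeat the pilot in screened noncarriers, where the same dose may work. For the gel experiment, culture noses and feces from every shipment beforehand, save isolates, exclude carrier cages, house shams separately, and keep typing what you recover.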